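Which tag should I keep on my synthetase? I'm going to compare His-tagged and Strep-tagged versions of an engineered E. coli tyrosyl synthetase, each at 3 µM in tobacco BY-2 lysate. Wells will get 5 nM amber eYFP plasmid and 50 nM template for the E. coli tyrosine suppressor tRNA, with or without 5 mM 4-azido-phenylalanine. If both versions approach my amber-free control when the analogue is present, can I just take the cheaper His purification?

Add wells containing everything except synthetase before you choose. Your tRNA and analogue will light up that reporter in BY-2 lysate with neither enzyme present. A tag that ruined activity could therefore still give you bright wells with analogue and dark wells without it.

Run both versions and the enzyme-free wells from one mix, matching the storage buffer, and keep your other controls. Subtract a template-free blank. For each tag, work out (C − H)/R, where C is the complete reaction, H lacks only synthetase and R is amber-free eYFP. Repeat on separate days, and count a version as working only if its gain holds up.

If both merely tie with H, you haven't shown that either is active or inactive. Titrate each upward from zero. With everything already near R, an active enzyme has little room to show itself, so I'd start by trying less analogue or tRNA template, with fresh enzyme-free wells at each setting.

Take the His version if it gives a repeatable gain comparable to or better than the Strep version's.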